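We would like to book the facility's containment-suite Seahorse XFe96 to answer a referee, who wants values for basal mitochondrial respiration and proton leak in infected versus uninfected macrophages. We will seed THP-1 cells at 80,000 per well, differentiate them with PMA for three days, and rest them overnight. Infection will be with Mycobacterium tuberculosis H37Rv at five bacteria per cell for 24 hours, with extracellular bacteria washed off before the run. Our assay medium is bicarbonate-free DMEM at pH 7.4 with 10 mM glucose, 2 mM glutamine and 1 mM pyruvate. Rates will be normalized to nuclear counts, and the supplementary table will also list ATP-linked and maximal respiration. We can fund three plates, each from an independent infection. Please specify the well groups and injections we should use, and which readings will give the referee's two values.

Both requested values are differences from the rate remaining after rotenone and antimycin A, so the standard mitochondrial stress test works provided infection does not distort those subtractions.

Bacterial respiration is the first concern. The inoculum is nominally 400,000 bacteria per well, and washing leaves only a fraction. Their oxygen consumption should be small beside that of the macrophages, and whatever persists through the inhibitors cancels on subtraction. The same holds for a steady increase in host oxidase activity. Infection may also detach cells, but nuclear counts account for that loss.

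An increase that develops during the run would not cancel. The final plateau follows FCCP, so a drug included only for the supplement could affect both of the referee's values. Leak, being the smaller difference, would suffer proportionally more, and an error confined to infected cells would look like biology.

Nothing in the protocol establishes whether the plateau moves. Limited experimental evidence indicates that, in heavily infected macrophages, FCCP followed by rotenone and antimycin A can raise it, even above baseline. Basal respiration and leak then come out too low or negative. Matched wells without FCCP both expose this and supply a usable background.

Each plate should carry four cell-free corners and four groups of 23 wells, comprising infected and uninfected cells with and without FCCP. Inject 1.5 µM oligomycin from port A, 1 µM FCCP or vehicle from B, and 0.5 µM each of rotenone and antimycin A from C.

Using normalized rates, take each condition's background from its FCCP-free wells after port C. Basal respiration is the last baseline minus that background, and leak is the oligomycin minimum minus it. ATP-linked respiration is basal minus leak. Calculate maximal respiration from the FCCP peak using each arm's plateau, noting any disagreement, and report three paired plate means.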